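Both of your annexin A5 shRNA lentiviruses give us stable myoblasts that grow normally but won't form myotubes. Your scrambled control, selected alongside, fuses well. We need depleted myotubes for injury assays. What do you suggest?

I suggest starting differentiation first and depleting annexin A5 afterwards. Two hairpins blocking fusion while the scrambled control fuses points to an on-target effect, and annexin A5 has been implicated in myoblast fusion.

1. Apply the existing viruses to parental cells about eight hours after switching to differentiation medium, so fusion gets under way before the protein falls. Titrate the dose, skip selection and allow four to five days. This timing may not work in every line, so check fusion and knockdown against scrambled in a pilot. If fusion still suffers, transduce newly formed myotubes.
2. For a quick alternative, try siRNA on parental myotubes. Transfect around day 2 or 3 of differentiation with 10 to 50 nM and a reagent such as RNAiMAX, using two separate siRNAs and a nontargeting control. Injure 72 to 96 hours later.
3. For a long series, make doxycycline-inducible shRNA lines and induce after fusion. Use tetracycline-free serum, since leaky expression could block fusion again.

Existing protein may clear slowly, so blot at days 3, 5 and 7 after treatment and confirm depletion in the myotubes themselves by immunostaining, since blots include unfused myoblasts. Laminin or Matrigel helps myotubes stay attached that long. Wound myotubes of similar width across groups, because late knockdown may still limit growth. Partial depletion can make dye traces ambiguous, so use gridded dishes and also score which wounded cells remain an hour later, checking that unwounded neighbors stay attached.

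If the myotubes detach before the protein falls, your stable myoblasts can be wounded as they are, although that only answers the question for myoblasts. Keep those lines anyway, since rescue with shRNA-resistant annexin A5 would confirm the fusion phenotype.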